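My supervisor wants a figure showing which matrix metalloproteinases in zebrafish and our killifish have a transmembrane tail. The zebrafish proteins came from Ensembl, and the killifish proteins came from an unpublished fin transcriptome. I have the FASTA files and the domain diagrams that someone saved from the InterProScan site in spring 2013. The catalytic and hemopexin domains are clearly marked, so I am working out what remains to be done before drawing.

The usual approach is to copy the diagrams and draw anything without a helix as soluble, but that assumes every protein was examined for helices. At that date, the site could silently skip those predictions for sequences matching UniProt exactly, reportedly over a license restriction. One changed residue was enough to recover them. Ensembl proteins are often identical to UniProt entries, so I could end up drawing a species difference that does not exist.

My main job is therefore to run TMHMM and SignalP myself on both FASTA files. I can reuse the domain coordinates, but the blank tails stay undetermined until then.

I will include human MMP14 from UniProt as a known anchored control. Since the omission rests on limited observation and may depend on version, I can also send it to InterProScan intact and with one harmless substitution. A helix in the second report alone would confirm the fault there.

Then I will check transcripts for incomplete ends. I will draw helices beyond the hemopexin domain as anchors, and assess N-terminal ones as possible signal peptides.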